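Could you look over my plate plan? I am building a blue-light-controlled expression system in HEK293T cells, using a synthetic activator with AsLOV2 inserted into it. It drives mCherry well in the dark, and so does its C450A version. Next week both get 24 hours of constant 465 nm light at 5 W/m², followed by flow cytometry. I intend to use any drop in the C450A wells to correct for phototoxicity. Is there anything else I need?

Please use the activator with no insert for that correction. Your C450A version may itself switch off during a day under the LEDs, and dividing by its response would then cancel the very effect you want to see. The mutation prevents the usual flavin adduct, yet sustained light can produce a lit-like conformation anyway, probably by reducing the flavin.

Your exposure comes to 5 W/m² × 86,400 s, or about 430 kJ/m². That exceeds the roughly 350 kJ/m² that suffices for bacterial C450A hybrids. Whether this carries over to mammalian cells is not established, so I would plan for a large drop and check as follows.

1. Plate both hybrids, the insert-free activator and the reporter alone, each with a dark partner.
2. Measure the medium temperature, since a few degrees of LED heating can also inactivate these hybrids.
3. Illuminate for 0, 2, 8 or 24 hours, and harvest everything together.
4. Divide dark by lit fluorescence per cell for each construct.

If C450A falls at matched temperature while the insert-free activator holds steady, read that as switching.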